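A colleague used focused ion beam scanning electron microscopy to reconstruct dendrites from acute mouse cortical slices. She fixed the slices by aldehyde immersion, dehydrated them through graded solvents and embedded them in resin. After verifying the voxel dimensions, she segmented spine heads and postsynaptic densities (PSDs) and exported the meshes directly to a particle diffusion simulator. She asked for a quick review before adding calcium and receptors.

The meshes need another step, because accurate voxels only describe the embedded specimen. Immersion fixation followed by conventional dehydration can leave heads much smaller than high-pressure freezing does, without altering PSDs. A given calcium influx could then produce a concentration jump about 1.8 times too large.

She should provisionally expand each head 1.22-fold along every axis, giving 1.49 times the membrane area and 1.81 times the volume. Each PSD patch must keep its original area, and necks should be excluded from the expansion. Enlarging the entire mesh would add about 50% too many receptors at a set PSD density.

These factors are thinly supported, and findings vary between laboratories. To test them, she should split tissue from the same mice between her protocol and high-pressure freezing with freeze-substitution, then measure roughly 300 random profiles from each. The head area multiplier that minimizes χ² between the distributions is the square of her linear factor. She should confirm overlap at all sizes, compare PSD lengths independently, and simulate both the original and adjusted meshes.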